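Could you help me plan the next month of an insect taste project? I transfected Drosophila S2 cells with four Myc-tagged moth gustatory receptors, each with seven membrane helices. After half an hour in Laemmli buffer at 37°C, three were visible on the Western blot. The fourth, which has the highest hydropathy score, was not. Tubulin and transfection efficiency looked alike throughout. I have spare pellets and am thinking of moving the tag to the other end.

Your missing receptor is the most hydrophobic one, and you have only looked for it in warmed lysate. Even 37°C can cost such a protein its band while its relatives blot well, so neither they nor tubulin establish a true negative. Hold off on moving the tag.

Treat a spare washed pellet with DNase I to reduce viscosity, then add one volume of room-temperature 2× Laemmli buffer (final 2% SDS, 5% β-mercaptoethanol). The old sample is unsuitable because it may have aggregated irreversibly. Give half the new lysate 45 minutes at room temperature and half the same time at 37°C. Load them equally, next to untransfected cells handled both ways, and expose long enough to catch a faint signal. Use whichever temperature shows this receptor best, and build that pair into the first blot of any new receptor.

Support for this remedy is limited and the mechanism is unproven, but one gel will test it. If both lanes stay empty, spend the month on immunofluorescence, extraction and transfer conditions, and construct and RNA checks.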